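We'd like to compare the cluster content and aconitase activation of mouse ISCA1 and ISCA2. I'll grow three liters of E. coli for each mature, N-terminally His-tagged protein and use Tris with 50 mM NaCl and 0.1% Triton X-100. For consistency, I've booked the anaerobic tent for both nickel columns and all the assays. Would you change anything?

Keep ISCA2 in the tent, but plan to purify ISCA1 in air. It can precipitate anaerobically, while air gives nearly one transferable [2Fe–2S] cluster per dimer. Both aconitase assays can stay inside, with DTT. Measure loading and transfer yourself, as ISCA1 findings vary by lab.

First, run matched half-pellets of each protein both ways. Read the spectra before the yields, because an air-altered cluster can stay bound. Where only air works, confirm the cluster type by another technique. Where spectra coincide, follow recovery of soluble, loaded protein, and where they diverge, use the tent.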